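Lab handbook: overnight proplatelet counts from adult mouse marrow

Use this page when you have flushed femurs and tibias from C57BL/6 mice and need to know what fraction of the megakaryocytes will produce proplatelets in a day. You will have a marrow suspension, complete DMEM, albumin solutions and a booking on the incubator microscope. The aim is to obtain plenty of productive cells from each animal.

1. Culture for three to four days in DMEM with 10% serum, 50 ng/mL thrombopoietin and 100 U/mL hirudin. Cells must keep cycling to become polyploid.
2. Enrich over albumin and wash gently without serum to limit carryover.
3. **Transfer straight into warm, serum-free DMEM.** Going back to complete medium lowers the yield. Proplatelets arise almost entirely in G1, where starvation seems to hold the cells. Hirudin, usually necessary in serum, is now optional.
4. Keep thrombopoietin equal across wells, because its contribution here is uncertain.
5. Photograph hourly for 24 hours and report 100 × megakaryocytes with proplatelets / total megakaryocytes. Verify that extensions are beaded and tubulin-rich to exclude other protrusions.
6. Log viability and cell numbers, as disappearing round cells inflate the score.
7. Run complete-medium wells alongside at least your first three independent preparations. Not every laboratory sees a benefit, so confirm yours.
8. Retain those wells when studying morphology, the cell cycle or stimulants. Starvation produces more numerous, smaller tips and can hide treatment effects.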